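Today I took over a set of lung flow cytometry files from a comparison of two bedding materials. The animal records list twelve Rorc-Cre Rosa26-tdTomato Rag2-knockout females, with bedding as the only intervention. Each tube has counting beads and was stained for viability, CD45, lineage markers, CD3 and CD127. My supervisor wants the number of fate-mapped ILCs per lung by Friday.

My first question is whether anything else could be sitting in the tomato-positive, CD3-negative gate. In an animal with T cells, I would worry a good deal. Fate-mapped αβ T cells that have turned down their receptor can outnumber the real ILCs there, and I would want CD5 on a separate detector to remove them.

But these are Rag2 knockouts, and the records show no cell transfers. They cannot rearrange antigen receptor genes, so that contaminating population does not exist. The panel is adequate as it stands, and I have no reason to request more mice or discount the counts.

I will select live CD45-positive singlets, take the lineage-negative, CD3-negative cells, and count the tomato-positive events, applying the same gates to both bedding groups. For each tube I will multiply those events by beads added over beads acquired, then divide by the fraction of the lung that was stained. I will label the result as Rorc fate-mapped ILCs, because tomato records a history of expression and does not establish which cells have RORγt now.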